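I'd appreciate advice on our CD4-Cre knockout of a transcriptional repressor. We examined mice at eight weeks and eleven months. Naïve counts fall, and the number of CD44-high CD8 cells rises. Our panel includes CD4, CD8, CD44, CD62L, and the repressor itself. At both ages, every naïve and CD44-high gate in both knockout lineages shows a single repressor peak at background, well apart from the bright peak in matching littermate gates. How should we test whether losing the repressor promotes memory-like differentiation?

Your repressor stain is negative within the CD44-high gates themselves, cell by cell, in both lineages and at both ages. When a conditional knockout loses naïve cells, rare undeleted cells can expand and pass for mutant memory cells, but they would form a protein-positive peak. You have none, so go ahead and study this population as mutant.

Start by adding CD122, CD49d, and Eomes to see whether the cells resemble virtual memory cells. Continue reporting absolute numbers.

Then separate altered differentiation from expansion into vacant space. Make mixed chimeras with equal parts knockout and congenically marked wild-type marrow, alongside chimeras in which Cre-negative marrow replaces the knockout. After eight to twelve weeks, compare subset numbers and frequencies for each donor, and repeat later because your phenotype builds with age.

If only the knockout cells accumulate as CD44-high in a well-filled compartment, that supports a cell-intrinsic role for the repressor. If the difference disappears, lymphopenia or another feature of the knockout environment is the likelier driver.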